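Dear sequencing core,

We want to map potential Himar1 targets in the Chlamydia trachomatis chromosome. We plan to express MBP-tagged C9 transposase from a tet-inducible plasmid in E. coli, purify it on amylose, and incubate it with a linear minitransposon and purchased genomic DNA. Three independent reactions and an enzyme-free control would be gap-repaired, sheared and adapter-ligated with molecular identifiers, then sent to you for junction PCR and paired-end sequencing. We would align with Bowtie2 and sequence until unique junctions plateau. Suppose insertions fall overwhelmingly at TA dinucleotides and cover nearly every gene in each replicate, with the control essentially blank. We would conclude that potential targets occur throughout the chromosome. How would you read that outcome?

Let's ask what else in these tubes could produce convincing junctions. A single amylose step can leave E. coli DNA bound to the transposase, and purchased chlamydial DNA may contain DNA from the host cells. Both would accept insertions at TA sites. Their flanks would rarely align well to Chlamydia outside conserved stretches such as ribosomal RNA genes, so they could cost us reads but could hardly imitate coverage of nearly every gene. The same goes for insertions into the chlamydial plasmid or the donor itself.

The protein preparation could also nick or cut DNA, after which repair and ligation might join transposon ends to unrelated fragments. The enzyme-free control would not fully test this, because it lacks any nuclease that comes with the protein. However, accidental ligation and PCR chimeras have no strong reason to put the exact transposon end beside a genomic TA. That signature, together with the blank control, points to real transposition.

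Could the MBP tag or residual maltose distort targeting? The tag might alter activity, and maltose should do little beyond binding the tag, but we would already have seen the expected specificity and broad coverage. Shearing and PCR can favor certain fragments, which would matter if we were ranking sites or calling empty ones resistant. Here, uneven recovery would mainly hide targets. With a chromosome that is roughly 59 percent AT, we expect dozens of TA sites in a typical gene, so the result is plausible.

Finally, purified DNA lacks the histone-like proteins that compact the chlamydial chromosome, and nothing in the tube selects against disrupting essential genes. That would limit a claim about recoverable mutants, but you are claiming only potential targets.

I would read the outcome as you do, with high confidence: potential Himar1 targets occur throughout the chromosome. The risk of an artifact producing that whole pattern is low, so go ahead as planned.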